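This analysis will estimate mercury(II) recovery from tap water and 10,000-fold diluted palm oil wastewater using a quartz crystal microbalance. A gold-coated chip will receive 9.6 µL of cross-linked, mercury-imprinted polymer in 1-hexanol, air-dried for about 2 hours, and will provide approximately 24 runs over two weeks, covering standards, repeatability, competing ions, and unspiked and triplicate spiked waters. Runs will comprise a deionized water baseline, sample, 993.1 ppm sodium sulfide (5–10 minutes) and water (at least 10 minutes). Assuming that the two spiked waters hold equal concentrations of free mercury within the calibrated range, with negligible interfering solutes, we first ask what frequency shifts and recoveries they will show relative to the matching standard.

The frequency decrease reflects mercury bound by the film, which depends on the free mercury concentration. Both waters are dilute enough to match the standards in density and viscosity, and interfering solutes are negligible, so their origin should not affect the response.

The comparison does require the chip to keep its sensitivity through about 24 sulfide regenerations. Substantial film loss or site blockage would make later samples read low. However, the polymer is cross-linked, total sulfide contact is only about 2–4 hours, and every exposure is followed by a water wash. Each shift is also measured from a fresh baseline, which removes small offsets, and the repeatability runs will show how well the response is retained. Reuse on this scale is unlikely to alter the result appreciably.

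Recovery will be calculated as the spiked minus the unspiked concentration, divided by the concentration added. We expect tap water and diluted wastewater to give essentially the same frequency decrease as the matching standard, with both recoveries close to 100%, within triplicate scatter.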